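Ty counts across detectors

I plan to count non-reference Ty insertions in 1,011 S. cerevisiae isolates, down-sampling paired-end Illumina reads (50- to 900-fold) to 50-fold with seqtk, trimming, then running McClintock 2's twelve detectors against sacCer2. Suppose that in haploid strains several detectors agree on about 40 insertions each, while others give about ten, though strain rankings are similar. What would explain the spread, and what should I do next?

Each processing step could remove evidence, so the first candidate is down-sampling. At 50-fold coverage, a haploid insertion should still have roughly tens of informative reads or pairs at each junction. Losing three quarters of insertions through sampling alone would require far lower depth. Every detector also receives the same reads, and several find about 40, so coverage is an unlikely cause. Seqtk simply needs the same seed for both mate files to preserve pairing.

Trimming shortens the sequence available to anchor split reads. Severe trimming could penalise some detectors, but routine adapter and quality trimming should leave most of a typical read intact, making a fourfold loss unlikely.

The reference and Ty library have a larger influence. Ty elements carry near-identical terminal repeats, and most insert upstream of tRNA genes, among older LTR fragments already present in sacCer2. Junction reads there may map ambiguously or be assigned to a reference copy. Detectors differ greatly in how they handle this, and in whether they demand both junctions, an exact breakpoint or a target-site duplication. Recovering different, fairly constant fractions of the same insertions would give different totals with similar strain rankings. Shared false positives could inflate the higher counts, but they would have to make up three quarters of the calls in several methods, which is less plausible.

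The spread most likely reflects detector sensitivity, with about 40 nearer the truth and about ten an undercount. Next, confirm that the higher-count detectors agree on loci and families, with the expected tRNA association for Ty1 to Ty4 and five-base duplications where resolved. Benchmark them using simulated insertions at realistic targets and a few isolates with long-read assemblies. Then use the best performers at 50-fold rather than averaging all twelve, and report the counts as insertion sites, since junction evidence generally includes solo LTRs as well as full-length elements.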